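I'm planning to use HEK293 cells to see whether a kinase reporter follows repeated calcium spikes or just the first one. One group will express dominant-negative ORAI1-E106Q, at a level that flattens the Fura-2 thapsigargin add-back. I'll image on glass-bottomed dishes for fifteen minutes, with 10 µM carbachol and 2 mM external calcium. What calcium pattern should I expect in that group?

Your prediction hinges on whether "undetectable" means "gone". Things that have been turned off often retain some activity, and whether it matters depends on the sensitivity of whatever is listening. In deuterium magnetic resonance imaging, lamps that are visibly off can still add radio noise, probably from energised drivers, so the quiet reference requires cutting the circuit breaker.

Your add-back tells you only that the lamps are dark. The oscillator can apparently get by on an influx that Fura-2 misses. If you assumed a single spike and saw a lasting reporter signal, you could wrongly decide that the first spike was sufficient.

Expect partial inhibition, with oscillations perhaps slower or in fewer cells, despite the flat add-back. You may have heard that E106Q largely stops them in HSG salivary cells, but that doesn't carry over to HEK293. To establish what complete block looks like, record ORAI triple knockouts or cells in 5 µM Gd3+ alongside your two groups, under the same carbachol conditions. Knockouts give a few spikes at most. Also add 5 µM Gd3+ to your mutant cells. If that ends their spiking, they were probably still admitting calcium, and your reporter comparison should use the zero-entry group, with spikes counted in each cell.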